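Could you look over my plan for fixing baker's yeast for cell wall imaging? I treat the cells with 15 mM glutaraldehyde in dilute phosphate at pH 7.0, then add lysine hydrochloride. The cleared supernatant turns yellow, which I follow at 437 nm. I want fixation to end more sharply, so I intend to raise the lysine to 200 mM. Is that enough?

It may be too much. Lysine hydrochloride brings equimolar chloride, and salt can slow the reaction, so 200 mM may color more slowly than 20 mM. In cell-free fixative at pH 7.0, compare 20, 50, 100, 150 and 200 mM. Include 50 mM plus 150 mM NaCl, where a lag implicates salt. Read every five minutes for half an hour, then divide by the 24-hour absorbance shared by the high doses. Pick whichever leads at your deadline, possibly about 50 mM, and wash afterward. Color is indirect, so assay residual aldehyde if timing is critical.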